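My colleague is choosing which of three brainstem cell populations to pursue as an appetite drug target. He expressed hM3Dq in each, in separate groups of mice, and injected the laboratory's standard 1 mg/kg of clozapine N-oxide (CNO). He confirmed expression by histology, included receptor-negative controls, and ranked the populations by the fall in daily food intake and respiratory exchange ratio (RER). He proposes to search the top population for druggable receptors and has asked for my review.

The ranking cannot yet support that investment. At this dose, brainstem activation can induce something like torpor, which cuts eating and RER together. Your winner might simply be the population that shuts metabolism down most. Correct histology and unresponsive controls would look the same in that case, since the intended cells would be responsible.

Start by replotting energy expenditure from your calorimetry files by the hour. A slump lasting a couple of hours can vanish in a daily average.

Then test each population with vehicle and 0.03, 0.1, 0.3 and 1 mg/kg, recording expenditure continuously and body temperature at baseline, 2 hours and 24 hours. Find the lowest dose that reduces feeding with neither cooling nor reduced expenditure, and base your choice on responses that meet this condition. Do not assume that 0.03 mg/kg will suit all three. Evidence across circuits is thin, and receptor levels probably shift the threshold.

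Where the effects never separate, label that population as suppressing both feeding and metabolism. Test your finalist for conditioned taste avoidance before committing.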